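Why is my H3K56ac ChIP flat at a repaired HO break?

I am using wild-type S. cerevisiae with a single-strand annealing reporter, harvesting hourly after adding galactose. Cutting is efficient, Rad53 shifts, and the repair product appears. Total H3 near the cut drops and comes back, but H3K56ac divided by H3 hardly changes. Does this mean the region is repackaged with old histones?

You cannot conclude that. Your H3 recovery shows reassembly, but the acetyl signal reflects arrival minus removal, and sirtuins (probably Hst3 and Hst4) seem to remove this mark too quickly for it to build up. A Rad53 shift does not guarantee protection, even though the checkpoint can downregulate Hst3.

Rerun the experiment with and without 25 mM nicotinamide, keeping this sirtuin inhibitor present from before reassembly until the last harvest. Track cutting, repair and Rad53 in both flasks. Add extra harvests around the first appearance of product, since the signal declines again even with the drug.

From each chromatin sample, compute (H3K56ac IP/input)/(H3 IP/input) about 0.6 kb from the cut and at an uncut locus. Plot each separately against its precut value, as nicotinamide can raise acetylation globally. A short-lived increase specific to the treated break supports deposition followed by erasure.

This explanation is inferred from inhibitor effects in a single system. If your treated curve is flat too, check drug activity with a bulk H3K56ac blot and antibody specificity with an rtt109 deletion.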